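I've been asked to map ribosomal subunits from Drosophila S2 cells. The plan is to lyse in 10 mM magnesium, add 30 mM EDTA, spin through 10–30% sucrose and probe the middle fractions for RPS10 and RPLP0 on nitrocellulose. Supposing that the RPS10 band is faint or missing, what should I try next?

Before changing antibodies, I should notice that my markers must survive a treatment meant to break associations. Such treatments seldom stop at their target, and whatever they dislodge looks naturally scarce. Macrophages detached by long, warm Accutase digestion stain less for CD11b, probably because the enzymes cut it too.

Here EDTA loosens rRNA as well as parting subunits. In human lysate this dose appears to remove essentially all RPS10 and some RPLP0. Flies may differ, but I suspect I could overlook a subunit that is present.

I'll run untreated and treated gradients, keep every fraction including the loading zone, and locate the subunits in each by rRNA. Then I'll blot everything beside input. Full-length RPS10 at the top, away from intact 18S, would indicate release. I'll accept either marker only if it follows its own rRNA after EDTA.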